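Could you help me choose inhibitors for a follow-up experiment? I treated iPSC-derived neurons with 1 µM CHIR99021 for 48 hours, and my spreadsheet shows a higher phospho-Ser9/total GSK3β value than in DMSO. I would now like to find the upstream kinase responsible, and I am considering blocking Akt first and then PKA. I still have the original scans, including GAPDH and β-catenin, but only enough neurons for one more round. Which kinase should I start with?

Your ratio's denominator comes from cells exposed to CHIR99021 for two days. The drug can lower total GSK3β in neurons, as it does in SH-SY5Y cells (10 µM, 24 hours), raising the ratio without adding phosphoprotein.

Before spending those neurons, calculate (band/GAPDH) treated ÷ (band/GAPDH) DMSO separately for phospho-Ser9, total GSK3β and β-catenin. Increased β-catenin with even loading supports successful treatment, whether or not total GSK3β matches. If phospho-Ser9 itself rises reproducibly, pursue the kinases. If only the total falls, postpone the screen, because you have not shown extra phosphorylated protein.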